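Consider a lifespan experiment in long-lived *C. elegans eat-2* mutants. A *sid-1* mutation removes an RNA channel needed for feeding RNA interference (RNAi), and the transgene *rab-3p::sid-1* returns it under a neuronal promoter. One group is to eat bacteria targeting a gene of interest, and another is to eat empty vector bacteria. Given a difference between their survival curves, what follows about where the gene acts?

First test the gut directly, by feeding RNAi against intestinal *elt-2* from hatching and comparing growth with empty vector. The reasoning runs as follows.

1. Survival reflects knockdown in every responsive tissue. In *eat-2; sid-1* worms, this transgene makes the intestine one of them, probably through expression there.

2. Intestinal autophagy knockdown by itself costs *eat-2* worms roughly 10–20% of their lifespan. Survival curves therefore cannot single out neurons, and a gut-dependent readout is needed.

3. That readout requires working RNAi, so include a competent strain and repair the RNAi if it fails to respond.

4. It also requires a resistant background, so include the unrescued parent and replace the background if it responds. A response in the transgenic strain but not the parent establishes gut knockdown.

5. Growth tests only young animals. After a pass, try measuring gut fluorescent reporter silencing against the parent at assay ages, with age-matched autofluorescence controls. Excess silencing means leakage. Since the parent silences gut green fluorescent protein, equality counts only when further dimming is detectable.

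While the gut remains unexcluded, assign the effect to neurons, intestine or both.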